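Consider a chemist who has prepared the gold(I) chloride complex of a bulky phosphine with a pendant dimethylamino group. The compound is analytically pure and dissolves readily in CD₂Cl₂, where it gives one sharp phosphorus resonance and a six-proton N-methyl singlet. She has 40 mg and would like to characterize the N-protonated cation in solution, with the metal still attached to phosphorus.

Spectra of an acidified aminophosphine complex reflect a competition for the proton. Nitrogen has a free lone pair, whereas phosphorus can accept a proton only by giving up its metal. The outcome depends largely on how readily that metal leaves.

With silver chloride complexes, it can leave very readily. Silver is labile and AgCl precipitates, so triflic acid can produce a phosphonium salt even in the cold. Those samples call for cold HCl, whose chloride appears to keep silver on phosphorus as a dichloroargentate.

This compound contains gold. Its bond to phosphorus is much more robust, and there is no AgCl precipitation to drive cleavage. The usual choice, a strong acid with a weakly coordinating anion, is appropriate.

1. Dissolve about 10 mg in 0.6 mL of CD₂Cl₂. Record proton and proton-decoupled phosphorus spectra at the temperature you intend to use for the product.
2. Cool the tube to moderate the addition, then add one equivalent of triflic acid, about 0.088 µL per µmol, and mix well.
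3. Repeat both spectra. Look for a new downfield N–H signal and a downfield movement of the N-methyl resonance.
4. If exchange broadens the N–H, lower the probe temperature. Confirm its attachment to nitrogen by ¹H–¹⁵N HSQC.
5. Record a phosphorus spectrum without proton decoupling. The absence of a one-bond P–H splitting, which would be roughly 500 Hz, confirms that phosphorus has not been protonated.

A phosphorus singlet is the expected result. Gold normally gives no resolved coupling to phosphorus in solution, so there is no metal doublet to seek by adjusting the temperature. A resonance in the coordinated-phosphine region, together with a confirmed N–H and no P–H, supports the intended cation. Whether that N–H forms a hydrogen bond to gold is a separate question that its chemical shift alone cannot settle.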